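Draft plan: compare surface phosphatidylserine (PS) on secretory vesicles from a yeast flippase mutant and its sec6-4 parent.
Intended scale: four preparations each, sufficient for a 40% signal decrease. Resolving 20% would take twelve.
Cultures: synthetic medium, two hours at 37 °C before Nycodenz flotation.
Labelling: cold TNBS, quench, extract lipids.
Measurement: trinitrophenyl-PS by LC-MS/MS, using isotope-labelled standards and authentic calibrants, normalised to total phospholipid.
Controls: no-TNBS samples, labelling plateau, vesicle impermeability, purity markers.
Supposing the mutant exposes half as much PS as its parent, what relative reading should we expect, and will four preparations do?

The mass spectrometer measures how much PS acquired a trinitrophenyl group, expressed per unit of total phospholipid. This is meant to represent PS on the vesicle surface. The connection requires that the lipid comes from secretory vesicles, that TNBS reaches only their outer leaflet, that it labels a similar share of exposed PS in both strains, and that the product is quantified proportionally.

Most of those links have direct support. Purity markers address contaminating membranes, which could otherwise dilute a difference, and both strains receive the same temperature shift to accumulate vesicles. The impermeability control addresses labelling of luminal PS, while quenching prevents further reaction when extraction opens the membranes. Cold labelling limits movement between leaflets. TNBS also reacts with phosphatidylethanolamine and proteins, but LC-MS/MS distinguishes the PS product from those. The no-TNBS samples establish background, and the isotope-labelled standards and authentic calibrants account for ion suppression and detector response.

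The link least directly shown is equal labelling efficiency, because surface charge and crowding can keep some exposed PS from reacting. Reaching a plateau removes the concern that one strain simply labels more slowly, and any remaining shortfall cancels in the ratio if it is shared. A strain-specific ceiling remains possible, but nothing given points to one large enough to warrant another experiment. The mutant might also contain less PS overall. That would affect the explanation for reduced exposure, but surface PS per phospholipid would still be the right measurement for the comparison posed.

Halving the exposed PS should therefore give a mutant reading of about 0.5 relative to the parent, with no evident background to compress the difference. A 50% decrease exceeds the 40% that the design can resolve, taking the stated variability estimate as given. Twelve preparations would buy sensitivity to a much smaller effect than the one supposed, so four preparations per strain will do.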